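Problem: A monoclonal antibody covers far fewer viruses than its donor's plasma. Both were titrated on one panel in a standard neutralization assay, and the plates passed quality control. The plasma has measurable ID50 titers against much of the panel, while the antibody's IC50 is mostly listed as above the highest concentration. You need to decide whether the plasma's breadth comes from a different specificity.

Plot the full curves and find their plateaus before accepting any resistant call. Inhibition that rises and then holds at 30% or 40% can be real neutralization of part of the virus population. IC50 misses it, and extra antibody will not lift it. An antibody with the plasma's specificity can behave this way on most plasma-sensitive viruses.

1. Fit y = T/[1 + (m/c)^h], where y is percent inhibition, c is concentration, m is the midpoint and h is the slope. Leave the plateau T unconstrained. If several plateaus are near or under 50%, adopt IC20 for the entire panel. If curves approach full inhibition, retain IC50.

2. Compute IC20 = m × [20/(T − 20)]^(1/h). This marks 20% absolute inhibition, so check that your software is not reporting one fifth of the plateau. Score a virus as sensitive only when T exceeds 20 and a repeatable, dose-dependent response reaches 20% within the doses tested.

3. Validate the cutoff using the same viruses and concentrations. An irrelevant antibody should produce no IC20 values, and weak neutralizers should not become broad. If control noise crosses the line, set it above that scatter. Never adjust it to improve the plasma match. Evidence for 20% is thin, so these controls are essential.

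4. Compare antibody calls with plasma calls, using, for example, ID50 above 100 as positive. Calculate Spearman's correlation between IC20 and ID50, with resistant viruses tied at the least potent rank. Overlapping calls and a strong negative correlation support a common specificity.

5. Report maximum inhibition for each virus and breadth at IC20, IC50 and IC80.

6. Check that established epitope-mutant pseudoviruses resistant to the antibody also lose plasma sensitivity.

Even with a match, an antibody that never reaches 50% cannot supply the plasma ID50 alone. More potent lineage relatives are a plausible source. Breadth at IC20 does not demonstrate protection.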